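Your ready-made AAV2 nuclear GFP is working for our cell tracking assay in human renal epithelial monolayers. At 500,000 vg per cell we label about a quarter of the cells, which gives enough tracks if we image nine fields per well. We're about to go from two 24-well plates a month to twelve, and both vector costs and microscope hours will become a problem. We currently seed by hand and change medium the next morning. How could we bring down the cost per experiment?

I'd first try the same reporter in AAV6. It can label most cultured human renal epithelial cells at a fifth of your dose, so about three fields could replace nine.

1. Confirm this in your cells, comparing AAV6 at 30,000 and 100,000 vg per cell against your current method at 72 hours.
2. Try mixing vector into the cell suspension and seeding in half your usual volume, keeping the morning medium change.
3. Move to 96-well imaging plates, which need about a sixth of the cells and vector per well.
4. Try a lower magnification. Halving it covers four times the area.

Judge the pilot by usable tracks per well, since crowded nuclei are harder to follow, and check that viability and migration are unchanged.

If your cells tolerate expansion, a banked lentiviral H2B-GFP pool removes the recurring vector cost. For short-lived primary cells, try SiR-DNA after checking toxicity.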